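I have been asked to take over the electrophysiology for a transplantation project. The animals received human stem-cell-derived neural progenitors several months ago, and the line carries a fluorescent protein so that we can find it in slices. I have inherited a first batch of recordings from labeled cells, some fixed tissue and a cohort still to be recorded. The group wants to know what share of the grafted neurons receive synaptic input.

The question concerns all grafted neurons, but every recording I have required a glowing cell. Reporters can switch off as neurons differentiate, and a safe harbor such as AAVS1 is no guarantee. If the mature ones go dark, simply tallying these files will understate connectivity. The evidence is too thin for me to borrow a correction, so I need my own counts.

I'll first check that almost all cells were fluorescent at grafting, and watch a parallel culture for fading as it differentiates.

Most of my effort belongs in the fixed tissue. I'll find the graft with STEM121, identify neurons with MAP2 or NeuN, and flag immature cells with SOX2 and DCX. I must pick human neurons before looking at the reporter channel, or my eye will drift toward bright ones. Then I'll score them as bright, dim or negative to get each animal's targetable fraction, f. That needs native signal matched to live slices, because an antibody would exaggerate what I can see while patching. If mature cells are less visible than immature ones, my sample is skewed. Earlier time points would help too.

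For the remaining cohort, I'll include dim cells, log brightness and whether each sits in the core or among host cells, and add a contrasting dye so I can stain for human and neuronal identity.

With input in a proportion v of visible neurons and u of invisible ones, the answer is p = f × v + (1 − f) × u. Suppose f were 0.6 and v were 0.3. Letting u run from zero to one gives 18% to 58%, before sampling error. To narrow that, I need to patch dark cells and confirm afterward that they are human.

Until then, I'll write "reporter-positive neurons" and say that more mature, connected cells may have been missed. I can't assume that dark means mature, or that spontaneous currents come from the host.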